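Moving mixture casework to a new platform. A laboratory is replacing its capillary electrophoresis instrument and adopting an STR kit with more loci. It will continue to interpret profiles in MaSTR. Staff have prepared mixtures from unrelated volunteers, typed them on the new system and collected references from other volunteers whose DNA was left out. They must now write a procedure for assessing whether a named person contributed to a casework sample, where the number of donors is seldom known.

New hardware and chemistry change the peaks, but the software still combines loci in the same way. The procedure should therefore specify the Overall likelihood ratio (LR):

Overall LR = (W₁ + W₂ + … + Wₙ)/n

Here n is the number of unrelated unknown contributors, and each W is the product of all locus LRs with the person fixed in one position. This average addresses contribution in any position, although it has carried the label "sub-sub-source".

The Simple LR, whose "sub-source" label sounds more suitable, imposes no fixed position and tends to be larger. When the model includes a spare contributor, it can routinely favour inclusion of people who are absent, whereas their Overall LRs tend to remain below or near 1. Clean profiles do not prevent this.

The effect has not been characterised across platforms, so its size must be measured locally. After confirming the installed version's definitions, analyse each prepared mixture at its true count and one either side. Tabulate both LRs for donors and omitted volunteers, looking most closely at the omitted volunteers in the overcounted runs.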